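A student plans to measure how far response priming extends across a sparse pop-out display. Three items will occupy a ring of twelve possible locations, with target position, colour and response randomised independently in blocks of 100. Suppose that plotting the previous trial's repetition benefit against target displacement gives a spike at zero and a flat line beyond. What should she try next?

The plot samples space finely and time only once. When an effect is missing from one slice of time, measuring that slice more thoroughly reveals nothing about the others. More participants or closer locations might therefore just sharpen her spike, and persuade her to abandon a gradient that exists.

She should look further back in the same data. Limited evidence indicates that, for unknown reasons, priming absent from other positions at lag one can emerge there from lag two onwards. She should code eight lags before exclusions and plot the benefit at each, by position category. She can then sum past response matches (+0.5) and mismatches (−0.5), weighting lag k by λ^(k−1) and by a spatial rule: one everywhere, one only at zero distance, or exp(−d/σ) for distance d. After fitting retention λ and spread σ for each participant, she should compare all three rules by AIC.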